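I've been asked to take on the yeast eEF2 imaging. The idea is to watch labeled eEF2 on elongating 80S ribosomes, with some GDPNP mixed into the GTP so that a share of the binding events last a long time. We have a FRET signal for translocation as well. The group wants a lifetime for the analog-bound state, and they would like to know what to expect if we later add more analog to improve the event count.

I expect more stalls with more analog, but I can't promise that their length will hold. With labeled EF-G on E. coli ribosomes, raising GDPNP:GTP can stretch stalls severalfold, probably through slow replacement of analog by GTP on the bound factor. I don't know whether eEF2 behaves that way, and I can't borrow the size or timescale. I need to measure it.

At minimum I'll run 1:2 and 3:1 GDPNP:GTP, along with GTP alone. If material allows, I'll extend down to 1:9, knowing that so few stalls will pin down the lifetime poorly. Total nucleotide and illumination will stay fixed.

Bleaching could fool me by cutting every condition down to a similar apparent lifetime, so I'll measure it first. If dwells get near it, I'll start by trying less light, aiming for a bleaching lifetime around ten times my longest expected dwell. Truncated events will go in as censored.

I'll start the release clock at translocation and analyze visits without a step separately. For EF-G those stay short and dilute the slow fraction, and I'll see whether that holds here. I'll also look for dark gaps within stalls, since those could be one eEF2 leaving and another arriving.

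Next I'll fit two exponentials to each condition by maximum likelihood, leaving the slow lifetime and its fraction free. Sparse stalls can merge with the tail of ordinary release, so an apparent trend needs checking. I'll take two well-separated ratios with abundant stalls, lock the normal-release components to the GTP-only values, and compare one stall lifetime against two.

Whatever I hand over will list both nucleotide concentrations. If one lifetime describes the data well and sits far below the bleaching lifetime, I'll use it for that range. If it climbs with the ratio, I'll tell the group that it isn't intrinsic, give a value per mixture, and take longer movies.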